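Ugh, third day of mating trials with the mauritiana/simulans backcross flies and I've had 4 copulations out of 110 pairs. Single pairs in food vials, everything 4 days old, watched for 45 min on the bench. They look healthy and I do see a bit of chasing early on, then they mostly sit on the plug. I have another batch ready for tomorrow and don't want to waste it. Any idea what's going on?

My best bet is the conditions, since flies sitting on the plug are barely meeting. Tomorrow, start within an hour of their lights on, push the plug down to leave about 2 cm, and lay the vials on their sides in bright, even light at 24 to 25°C, away from draughts and vibration. Watch for two hours if you can.

Before committing the batch, run ten pure simulans pairs and ten experimental pairs for 30 minutes. If you have spare virgins, also try each experimental sex with a pure partner it should accept. These are the causes I'd consider, in order:

- If the pure pairs are also sluggish, conditions or handling are still wrong. Carbon dioxide suppresses mating well after flies wake, so load by aspirator and allow 48 hours after any gassing. Aim for at least 50% humidity, and aspirate males into individual vials tonight.
- If controls mate but your pairs court and give up, you may be seeing real isolation. Mauritiana females strongly reject simulans males, and backcross females with mostly mauritiana ancestry can too. The reverse pairing goes much more readily, so use simulans females or mauritiana males as testers if your question allows it.
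- If females extrude their ovipositors at courting males, they may already have mated. Check their holding vials for larvae tonight and drop any that have them. Sterile hybrid brothers can mate without leaving larvae, so look for stray males too, and collect within six hours of eclosion in future.

Scan every two minutes or film the vials, because copulations between these species can last only a few minutes and are easily missed. Record courtship separately from mating, so that failed pairs still tell you which sex is responsible.

If the controls won't mate, hold the rest of the batch on fresh food while you sort it out. They'll still be fine at six or seven days old.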